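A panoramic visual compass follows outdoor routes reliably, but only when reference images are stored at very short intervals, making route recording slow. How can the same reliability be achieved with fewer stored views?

Make each view cover more ground, then store a new one only when the last stops working. Usually the range is limited by nearby vegetation and ground, both of which change quickly with movement. Bright sky can make nearby silhouettes dominate a greyscale match, so try setting it to zero in stored and current views, keeping the other intensities. Check that the mask spares bright ground and reduces skyline contrast. Downsample to about 1 to 2° per pixel, going coarser only if the range holds up, crop most of what lies below the horizon, and normalise brightness. Where there is a distinctive skyline, a sky and ground mask also helps with changing light. Switch to edges or wavelets only if they beat pixels with the sky zeroed.

To choose the views, record continuous video in one pass, which also removes any time spent stopping for pictures. Compare each frame with the last retained view, allowing for any real turn. When the heading error exceeds about 10 to 15°, or the route has turned by that much, retain the preceding frame. This leaves views sparse on open straights and dense at bends and near vegetation. Shorten the resulting gaps by about a third for a safety margin.

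On playback, search only the few views around the last match, to avoid confusing similar places, and take a circular mean of the best two or three headings, weighted by match quality. Widen the search if all match poorly.

The quickest test is to thin an existing dense route to every second, fourth and eighth view, and compare those with adaptive selection. Use a separate traverse with sideways offsets and different lighting, and look at the worst stretches, since a good average can hide the one gap that loses the route. Confirm with real runs, where errors accumulate.

If headings remain accurate but the robot drifts sideways, it needs position correction, because a compass mainly aligns it parallel to the route. Add inward-facing views on either side at trouble spots, or use image warping to home towards each stored location. Odometry and a gyro are a simpler way to bridge short, featureless stretches. If storage or search time is the real constraint, a familiarity network such as Infomax compresses the video into a fixed-size memory.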